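Dear colleague,

A clear layer of dodecane, floating on a green cyanobacterial culture, traps the volatile compounds that the cells make. It barely affects growth on nitrate, so you might think it safe. On urea it can inhibit dilute cultures, and we don't know why.

Consider also stress granules, the clusters of RNA and protein in troubled cells. Splicing inhibitors suppress them, but you must apply a stress to see that, since calm cells make hardly any. In both examples, the background condition decides whether an inhibition shows. That brings me to your proposal.

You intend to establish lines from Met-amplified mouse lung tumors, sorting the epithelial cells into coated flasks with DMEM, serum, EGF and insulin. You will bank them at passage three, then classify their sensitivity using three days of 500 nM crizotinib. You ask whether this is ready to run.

Purifying cells also removes their sources of signals, and you cannot interrupt a response that never starts. Stroma can provide Met's ligand, HGF. Without it, your controls may resemble those calm cells, and crizotinib may look as innocent as dodecane on nitrate. Unlike a stressor, however, HGF shouldn't wait for assay day, since dependent cells might be overgrown by then.

Met-amplified mammary cells can need HGF despite your three supplements. Evidence from other laboratories is mixed, and for lung I only suspect it. Please plate with 250 ng/mL HGF immediately, keep a smaller flask without, and compare Met copy number with the tumor's. Test drug against vehicle with and without HGF, classifying only where controls grow.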